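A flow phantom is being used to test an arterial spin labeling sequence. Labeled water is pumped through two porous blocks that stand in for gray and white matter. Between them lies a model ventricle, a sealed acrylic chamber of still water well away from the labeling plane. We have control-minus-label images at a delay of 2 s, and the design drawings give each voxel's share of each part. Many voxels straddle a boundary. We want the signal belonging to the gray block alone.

Most people would first regress the difference signal on the gray and white fractions. To see whether that holds, start from the fact that signals add by volume:

ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF.

Here p denotes a known fraction, m a pure compartment signal, and CSF the ventricular fluid.

In a living brain, labeled water enters cerebrospinal fluid and lingers, so the third term belongs in the model by default. Dropping it inflates cortical signal by roughly 10% and choroid plexus signal by roughly 30%, even at ordinary delays. Its coefficient also collects arterial signal, so it cannot quantify exchange.

This ventricle, however, is sealed and lies away from the labeling plane. Its water is identical in the label and control images and cancels on subtraction. Thus mCSF = 0, leaving

ΔM_i = pGM_i·mGM + pWM_i·mWM.

Stack the fractions from each 5×5 neighborhood into a 25×2 matrix P, and compute m = (PᵀP)⁻¹PᵀΔM. The first element is the gray block's signal. The usual regression is correct here, and a third column would only add variance.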